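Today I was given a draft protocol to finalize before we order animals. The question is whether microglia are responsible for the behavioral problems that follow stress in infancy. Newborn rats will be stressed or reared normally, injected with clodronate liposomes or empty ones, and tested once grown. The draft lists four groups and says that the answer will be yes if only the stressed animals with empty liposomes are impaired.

Could I get that pattern if stress by itself did nothing? I think I could. The vehicle is taken up by the very cells we are studying and can alter them, and anesthesia and a needle add further insults. Stress might harm only pups challenged in this way. Removing the responding cells would still look like a rescue.

My main edit is therefore to go from four groups to eight, adding saline and no injection under each kind of rearing. Adding them only to unstressed litters would miss the interaction.

I will define the stress effect as stressed mean minus normally reared mean, separately by treatment and sex. Then I will put confidence intervals on three differences between effects: saline against uninjected for the procedure, empty against saline for the vehicle, and clodronate against empty for depletion. I want comparable deficits across the controls and a smaller one after clodronate.

The evidence behind my worry is slight, so I will also count unbranched microglia about 24 hours after saline or empty liposomes. A shift in their percentage either way matters.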